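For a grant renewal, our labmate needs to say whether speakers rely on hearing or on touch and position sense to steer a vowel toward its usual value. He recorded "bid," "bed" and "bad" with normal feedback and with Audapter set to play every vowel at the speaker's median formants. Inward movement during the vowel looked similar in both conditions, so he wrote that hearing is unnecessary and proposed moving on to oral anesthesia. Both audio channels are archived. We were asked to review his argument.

The argument requires that speakers had no deviation left to hear, and he has not shown that. In heard = median + gain × (produced − median), gain 0 removes everything. A real shifter, however, relies on imperfect formant estimates and filters, and its errors can leave around half of the small natural deviation. This figure rests on mid-vowel measurements from one implementation, so he should get his own from the archive.

1. Extract F1 and F2 from the microphone and headphone audio with an independent offline tracker. The log holds only requested values.
2. Average both signals over 40–60% of the vowel and over 5–30%, when feedback could prompt a correction.
3. Express each formant as c = 1200 × log2(F / baseline median), using offline medians for each speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²).
4. Calculate R = mean heard D / mean produced D for every speaker.
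5. Confirm that normal feedback gives R near 1, and inspect the tracks, since offline errors and constant offsets can inflate R.
6. Report R for everyone. Before seeing the ratios, fix a rule for excluding failed manipulations, such as R of 1 or more at gain 0.
7. Examine produced distance in stages of about 15 trials, because block averages can hide change. Use 95% ellipse areas to distinguish drift from wider spread, for which the evidence is only suggestive.

If substantial deviation remains, the renewal can say that the measured reduction did not detectably change centering. Speakers may have steered by the remainder, although its audibility is untested. Calling hearing unnecessary would require negligible heard deviation from early in the vowel.

He should therefore keep hearing among his hypotheses. Any follow-up should pilot gain 0 first and select its settings from the recorded output.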